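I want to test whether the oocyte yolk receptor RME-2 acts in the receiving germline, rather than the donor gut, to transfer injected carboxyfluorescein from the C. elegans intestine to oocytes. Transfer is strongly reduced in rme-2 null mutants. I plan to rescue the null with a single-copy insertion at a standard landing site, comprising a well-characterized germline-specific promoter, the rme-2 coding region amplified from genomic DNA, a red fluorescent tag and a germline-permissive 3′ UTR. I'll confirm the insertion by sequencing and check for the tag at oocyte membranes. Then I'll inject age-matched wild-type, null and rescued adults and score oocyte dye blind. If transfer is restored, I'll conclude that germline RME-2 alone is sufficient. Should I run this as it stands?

The dye starts in the intestine, has to cross into the body cavity, and then has to enter oocytes. The null could fail at either crossing, so a rescue only locates the requirement if RME-2 is restored on one side alone.

Could dye bypass the gut through an injection leak? It might in individual animals, but all three genotypes get the same procedure and blind scoring, and the null shows how much arrives without the receptor. Could the red tag be mistaken for dye? It is spectrally well separated from carboxyfluorescein. Germline silencing or a disruptive tag could prevent rescue, but neither would produce a false positive. Restored yolk uptake and ovulation might help transfer indirectly, although that would still be an action of germline RME-2.

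That leaves where the transgene is expressed. A well-characterized promoter in single copy at a standard site deals reasonably with array misexpression and position effects. The 3′ UTR permits germline expression, but I can't count on it to prevent expression elsewhere. And the promoter isn't the only regulatory DNA I'm inserting. Amplifying the coding region from genomic DNA brings along the native introns, which in worms can contain enhancers or alternative promoters. The promoter's known specificity doesn't cover those sequences.

Is that too remote to matter? RME-2 is known as an oocyte protein, so I expect germline action. But the alternative I'm testing is that the gene also works in the gut, perhaps at a low level. If that is true, something in the locus drives gut expression, and I may be copying it into my construct. I can't dismiss this by assuming the answer. Sequencing would confirm that the introns are present, and tag at oocyte membranes would say nothing about the intestine. Even looking at the gut could miss a small amount of recycling receptor against its autofluorescence.

So restored transfer with this construct would favour the germline without establishing that it is sufficient alone. Since I haven't built the strain, the fix is cheap. I'll replace the genomic coding region with rme-2 cDNA carrying standard synthetic introns to support expression, then run the verification and blind three-way comparison as planned.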